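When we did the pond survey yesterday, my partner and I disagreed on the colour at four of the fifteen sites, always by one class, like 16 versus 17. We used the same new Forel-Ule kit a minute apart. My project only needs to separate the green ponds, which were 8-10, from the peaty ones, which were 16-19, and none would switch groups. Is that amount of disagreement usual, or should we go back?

That is quite usual, and there's no need to go back. Observers commonly differ by one Forel-Ule class, especially among the browns, and you agreed exactly at eleven of fifteen sites. Your green and peaty groups are six classes apart at their closest, so the result is safe.

Keep both sets of readings, and if you need one value per pond, use the midpoint, such as 16.5. In your methods, you could write, "Two observers agreed exactly at 11 of 15 ponds and within one class at all 15, with no effect on grouping."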